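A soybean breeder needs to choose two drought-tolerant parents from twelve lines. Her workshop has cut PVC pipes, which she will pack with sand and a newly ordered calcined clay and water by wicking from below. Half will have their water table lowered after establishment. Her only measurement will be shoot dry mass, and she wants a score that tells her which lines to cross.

The natural score is R = D/W, where D and W are a line's mean droughted and well-watered shoot masses.

Each mass also reflects the container and medium. If these multiply growth by a under drought and b in controls, the observed score is R × a/b. The distortion cancels only when a equals b, which replication cannot ensure.

Bare PVC can leave wick-watered soybean stunted and shallow-rooted, even in controls. Since rooting depth affects access to a lowered water table, she cannot assume cancellation, and she could choose the wrong parents.

She should therefore sleeve every pipe with polyethylene, although she will harvest no roots. Sleeve bottoms stay open for wicking. Borders need sleeves too, because small borders cast less shade. The evidence covers one system and the cause is unknown, so omitting sleeves would first require comparing shoot mass and rooting depth in replicated lined and bare pipes.

Clay also enters both factors, since a product that wicks well can still cause necrosis or death. She should grow plants to maturity in hers, then run the experiment and rank lines by R.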